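The rotating rod is meant to measure motor recovery in rats with spinal injuries. Staying on takes willingness as well as ability, however, and many rats make no attempt. Scoring them as zero understates recovery, so refusals are better recorded separately.

Yeast survival is used to measure DNA cutting by a nuclease. Near a dispensable chromosome end, fission yeast can rebuild the broken tip and live, so an efficient enzyme looks idle until cutting is measured directly. In both tests, a zero can mean that only a second condition has failed.

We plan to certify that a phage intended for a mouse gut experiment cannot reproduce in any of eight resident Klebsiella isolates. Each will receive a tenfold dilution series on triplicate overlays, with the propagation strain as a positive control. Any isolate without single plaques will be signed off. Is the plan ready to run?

It would clear candidates because one late event is missing, which also clears any that complete only the earlier steps. Reproduction corresponds to ability or cutting, while a plaque further requires repeated spread through a maturing lawn. We could therefore certify a resident that feeds the phage population. As with the rats, the doubtful zeros need their own category, but here only a second assay can sort them.

An opaque zone without plaques must not be signed off as a non-host. Amend the plan:

1. Record plaques, zone only, or no effect.
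2. Infect each zone-only isolate in exponential-phase broth at 0.1 phage per cell, and measure the starting titre. Include phage-only, isolate-only and propagation-strain controls.
3. Shake for 24 hours at 37 °C, remove cells, and titrate on the propagation strain.
4. Run two independent experiments in duplicate. Count a reproducible rise beyond titration error and the phage-only control as replication. Otherwise write "no amplification detected under these conditions".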